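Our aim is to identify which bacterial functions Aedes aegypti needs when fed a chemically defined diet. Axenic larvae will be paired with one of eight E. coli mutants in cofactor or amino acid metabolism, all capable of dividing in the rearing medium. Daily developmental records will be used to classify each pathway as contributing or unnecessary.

Every mutant will be compared with wild type from a low inoculum, whatever its performance in a parallel arm at about 10⁸ CFU/mL. On fish food, that heavy dose hides the developmental shortfall of β-oxidation knockouts. The two arms will test whether this extends to our diet and pathways, which is not yet known.

The low dose will provisionally be 10³ CFU/mL, checked by colony counts and increased if wild type fails to support development consistently. Uninoculated larvae will serve as controls. Within each arm, we will compare adults as a fraction of starting larvae, and report timing, arrest and mortality. Viable bacteria will be counted in the medium over time and in larvae through the fourth instar.

Defects seen only at low dose with normal bacterial numbers will proceed to complementation. Those with reduced numbers will first be retested at an intermediate dose and remain unclassified until growth or colonization is resolved. We will classify a pathway as unnecessary under these conditions only if its mutant matches wild type in both arms.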